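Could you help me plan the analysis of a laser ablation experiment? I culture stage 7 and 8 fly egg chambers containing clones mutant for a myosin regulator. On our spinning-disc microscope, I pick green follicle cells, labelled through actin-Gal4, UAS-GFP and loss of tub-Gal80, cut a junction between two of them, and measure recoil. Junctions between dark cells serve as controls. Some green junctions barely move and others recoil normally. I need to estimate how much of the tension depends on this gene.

Averaging all your green junctions could understate the gene's contribution. From stage 6 onward, Gal80-bearing cells can fluoresce too, probably because repression cannot keep up with actin-Gal4. If half your cuts were between such cells, you would see roughly half the real difference.

1. Move to chambers before stage 6 if that answers your question. Treat the genotypes in your existing recordings as unresolved.

2. If you need stages 7 and 8, add ubiquitin-driven nuclear RFP to the Gal80 arm and cut only between cells lacking it.

3. Isolate chambers gently with needles and avoid pipetting them alive. Injured cells can look healthy yet lose nuclear markers. Before cutting, find a twin spot away from polar and stalk cells, and avoid patches with residual RFP or dimmed neighbouring nurse cells.

4. Culture and image matched chambers without FLP identically, looking for both green cells and RFP-negative patches. The leak has only informal support, so its extent in your stock needs measuring.

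5. Recalculate recoil from the verified clones. If normal responses persist among them, consider biological explanations.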